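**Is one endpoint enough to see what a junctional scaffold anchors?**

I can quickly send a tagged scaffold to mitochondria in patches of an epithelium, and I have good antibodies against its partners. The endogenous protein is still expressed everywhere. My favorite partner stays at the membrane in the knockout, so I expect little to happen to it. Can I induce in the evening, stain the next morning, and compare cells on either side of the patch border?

**Best answer:** Fix your first sample the moment induction finishes, and follow with hourly samples. A partner can spill into the cytoplasm and be back on membranes an hour later, so an overnight wait could give you a false negative. If it is normally polarized, score that separately, as it may come back disorganized.

Your genetic expectations may also mislead you. Knockout tissue has possibly adapted, whereas abrupt extraction acts on assembled complexes and can disrupt them with endogenous scaffold still around. Try backgrounds with and without that pool, and stain to see where it goes.

Comparing across the border has another weakness: the disturbance can pass into untargeted cells, making both sides look alike. Using one small circle that excludes membranes, record cytoplasmic signal in the first cell out, the second, and so on, keeping each side separate. Average per specimen and choose controls where the curve reaches baseline.

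This behavior is known from Dishevelled in fly wings and may not generalize. Vary your tagged-to-untagged ratio and confirm with a second removal tool.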